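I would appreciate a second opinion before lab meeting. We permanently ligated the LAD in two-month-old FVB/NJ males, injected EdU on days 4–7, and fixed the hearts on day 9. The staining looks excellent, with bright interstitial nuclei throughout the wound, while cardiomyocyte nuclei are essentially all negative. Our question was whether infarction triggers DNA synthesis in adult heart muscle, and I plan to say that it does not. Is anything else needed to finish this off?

You need a later cohort before drawing that conclusion. The bright interstitial nuclei confirm delivery, but your doses ended before the cardiomyocyte response crests, at approximately days 12–15. Dosing in the opening week can leave you with a tenth of that signal or less, which easily looks like nothing.

Repeat the surgery, with shams, and administer 200 µg EdU intraperitoneally once a day from day 12 through day 15. Fix on day 17 and cut five sections at 500 µm intervals from the suture. Mark cardiomyocyte nuclei by Tnnt2 intronic RNAscope before developing the EdU.

For each animal and zone, divide double-positive nuclei by all Tnnt2-positive nuclei. Anticipate around one in 200 at the border and one in 50 among survivors within the infarct. About 5,500 and 1,300 nuclei, respectively, will bring counting error to 20%. Shams should be almost unlabeled.

These dates rest on little evidence, so add groups on either side if you can. For lab meeting, say only that you detected little synthesis on days 4–7.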